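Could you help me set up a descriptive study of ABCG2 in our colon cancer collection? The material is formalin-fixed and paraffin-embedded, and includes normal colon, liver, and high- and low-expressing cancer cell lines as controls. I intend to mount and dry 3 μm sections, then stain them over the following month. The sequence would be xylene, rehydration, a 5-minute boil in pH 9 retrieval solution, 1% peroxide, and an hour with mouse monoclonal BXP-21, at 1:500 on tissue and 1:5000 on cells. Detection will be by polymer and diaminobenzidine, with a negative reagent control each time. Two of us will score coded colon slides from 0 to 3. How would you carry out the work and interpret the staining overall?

Your normal tissues will be the best guide, because they show whether staining is in the right place. Expect ABCG2 on the apical surface of colonic epithelium and along bile canaliculi, with some endothelial staining.

Cut sections can lose antigenicity, but a month is unlikely to shift scores much if you store them cold and dry. Keep control sections alongside them and compare with a fresh cut in the last run. The tenfold dilution difference is also reasonable for strongly expressing cells. It would matter only if you used the pellets to calibrate tumour intensity, so judge tissue runs by colon and liver at 1:500.

I would go ahead as planned, using charged slides, consistent retrieval, cooling and diaminobenzidine times, and a light haematoxylin counterstain. Accept runs when normal tissues localise correctly, the cell lines separate and the negative control is clean. Agree on reference images for 0 to 3, then record intensity and percentage of positive tumour cells, keeping apical, basolateral and cytoplasmic staining separate and excluding vessels, necrosis and edges. Expect heterogeneous tumours, many weaker than normal mucosa. Read membrane staining as semiquantitative ABCG2 expression, treat purely cytoplasmic colour more cautiously, and avoid inferring drug efflux from either.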